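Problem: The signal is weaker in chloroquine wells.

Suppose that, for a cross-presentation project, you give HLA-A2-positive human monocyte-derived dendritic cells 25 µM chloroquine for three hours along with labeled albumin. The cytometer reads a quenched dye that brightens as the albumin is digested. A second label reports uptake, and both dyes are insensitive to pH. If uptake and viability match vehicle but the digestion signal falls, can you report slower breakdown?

The signal here comes straight from digested albumin, with no T cell recognition involved. Chloroquine can lower surface MHC-I in these cells even when a minimal-peptide control looks normal, which calls for allele staining when a T cell response is used to assign a presentation route. Your dye brightens regardless of how much HLA-A2 is on the surface, so that stain is unnecessary. Chloroquine does slow degradation of internalized cargo, and you have accounted for uptake and cell death. Compare the digestion signal with vehicle as usual, and report slower albumin breakdown.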